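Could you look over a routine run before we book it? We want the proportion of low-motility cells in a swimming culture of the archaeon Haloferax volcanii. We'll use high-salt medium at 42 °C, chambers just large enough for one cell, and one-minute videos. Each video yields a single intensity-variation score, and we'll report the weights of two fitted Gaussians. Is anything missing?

One check is missing. Your weights describe recordings, and you intend to read them as describing individuals. Those are equivalent only if each individual behaves consistently. Otherwise, one that is merely between bouts of activity gets filed with those that never get going.

That happens to flagellated bacteria in close confinement, possibly because walls interfere with bundling. Archaea swim with different machinery, so I can't say that yours will do it. If they do, you will report too many low-motility cells, and a second run will reproduce the excess.

Take some recordings several minutes long and look within them. For each cell, plot the standard deviation of intensity in a moving window, divided by that of an empty chamber. Try 5 seconds, then shorter and longer windows. If every cell remains at its own level, go ahead with your plan. If cells cross between high and low levels, set a threshold between them and calculate each cell's fraction of time below it. Report as persistently slow only those with a fraction near one, and list the switchers separately, along with how long you watched.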